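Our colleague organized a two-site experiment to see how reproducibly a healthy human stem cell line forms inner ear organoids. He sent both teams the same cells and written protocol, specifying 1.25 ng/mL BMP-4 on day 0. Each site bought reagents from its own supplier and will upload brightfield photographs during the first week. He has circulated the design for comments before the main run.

The sites should match the tissue's response, because identical concentrations from different suppliers need not deliver identical activity. The necessary dose reportedly varies by up to sixteen times. Have each team test 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL, measuring day 3 outer epithelial thickness at three places on about ten aggregates per concentration. Each then adopts its own dose closest to a mean of 36 µm, treating 30 to 42 as a guide. This target has an uneven record across laboratories, so both should confirm otic vesicles by immunostaining around day 21.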